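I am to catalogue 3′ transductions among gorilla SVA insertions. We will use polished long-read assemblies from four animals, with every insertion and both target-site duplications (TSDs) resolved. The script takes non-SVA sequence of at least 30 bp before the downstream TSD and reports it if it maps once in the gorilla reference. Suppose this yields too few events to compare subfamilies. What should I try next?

The obvious worry is broken assemblies, but these insertions will be complete from end to end.

What bothers me more is that the script decides what a real event looks like before anyone inspects one. A rule drawn from familiar examples fails consistently on unfamiliar ones. Immunoblots have this problem: claudin-23 from colon cells can run at several times its predicted size, probably as an assembly, so trimming the membrane to the expected position throws the protein away.

My trimming would be the length and uniqueness tests. I could mistake their losses for a scarcity of gorilla transductions, and more animals would pass through the same filter.

Human SVA transductions can be as short as 9 bp, often just the source element's TSD, and longer ones can map repeatedly because sibling insertions carry them too. I only suspect this in gorilla, so I will test the rejects first. I will keep extra sequence of any length, apart from poly(A) and isolated tail substitutions. For short pieces, I will align the whole insertion to candidate parents and require a match immediately after the parent's tail, starting with its TSD. Unrelated flanks will estimate chance matching. For multiple hits, I will exclude those followed by poly(A) or sharing a TSD pair with an SVA, and see whether one origin remains.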